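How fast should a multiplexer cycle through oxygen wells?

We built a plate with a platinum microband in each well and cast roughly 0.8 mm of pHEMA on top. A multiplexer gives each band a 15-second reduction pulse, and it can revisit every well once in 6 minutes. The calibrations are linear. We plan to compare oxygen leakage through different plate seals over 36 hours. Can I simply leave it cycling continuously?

I would make it idle between scans. Continuous cycling gives each band 360 pulses, and platinum beneath thick pHEMA can gain current as pulses accumulate, even when the rests seem ample for oxygen recovery. A gain of tens of percent would exaggerate your leaks. Bands can also drift by different amounts, so subtracting one control well could still leave the seals misranked.

Set a maximum number of scans, N = E/k, where E is your percentage tolerance and k is the percentage gain per pulse. A provisional k of 0.1 and a tolerance of 5 allow 50 scans, about one every 45 minutes.

That rule has slender support, and your geometry needs its own k. Fill a plate with protein-free buffer and keep oxygen and temperature constant for 36 hours. Read at least three bands every 45 minutes and three others hourly. Fit the magnitude averaged over each pulse's final 5 seconds against time, then take k = 100 × slope × interval / starting magnitude. If the groups agree, use that value to set N.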